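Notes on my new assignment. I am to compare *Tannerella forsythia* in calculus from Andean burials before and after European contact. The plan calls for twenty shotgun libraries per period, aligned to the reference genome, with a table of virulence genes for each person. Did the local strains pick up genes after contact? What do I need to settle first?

Those virulence genes include prtH and forsylisin, both absent from assembled genomes of *Candidatus* Tannerella abscondita, a widespread relative that also maps to this reference. A change of species would likely look to me like gene gain. The supposed old, virulence-poor lineage may be this relative, though only anecdotal sample overlap connects them.

I'll assemble, cluster with references across the genus at 95% average nucleotide identity, and map every library against *T. forsythia* alone, then competitively with its relatives. Wherever many reads move and non-damage mismatches drop, I'll separate species before comparing periods.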